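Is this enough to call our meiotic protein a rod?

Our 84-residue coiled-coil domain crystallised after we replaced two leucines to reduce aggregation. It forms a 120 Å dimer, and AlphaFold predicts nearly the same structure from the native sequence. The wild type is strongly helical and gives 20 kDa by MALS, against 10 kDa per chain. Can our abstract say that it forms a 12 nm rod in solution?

You cannot say that yet. Two chains folded into hairpins would also be strongly helical and weigh 20 kDa, while spanning only about 6 nm. AlphaFold does not break the tie, because it can choose the same energetically close alternative as your crystal.

Run MALS on both variants across a tenfold dilution series, since those leucines may affect assembly. Then, most importantly, collect SEC-SAXS (small-angle X-ray scattering directly after size exclusion) on the wild type as a single species.

Look at whether the distance distribution P(r) ends near 125 Å or nearer 65 Å. Also extract the cross-sectional radius Rc by fitting the intensity to ln[qI(q)] = constant − q²Rc²/2 in the linear range, keeping qRc under about 1.3. A long particle with Rc of 8–9 Å supports your sentence. A short one at 10–14 Å points to four helices, two from each chain. Check either reading by fitting complete models of both folds to the full curve.

Until then, say that the prediction resembles the crystal dimer and that its shape in solution remains untested.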